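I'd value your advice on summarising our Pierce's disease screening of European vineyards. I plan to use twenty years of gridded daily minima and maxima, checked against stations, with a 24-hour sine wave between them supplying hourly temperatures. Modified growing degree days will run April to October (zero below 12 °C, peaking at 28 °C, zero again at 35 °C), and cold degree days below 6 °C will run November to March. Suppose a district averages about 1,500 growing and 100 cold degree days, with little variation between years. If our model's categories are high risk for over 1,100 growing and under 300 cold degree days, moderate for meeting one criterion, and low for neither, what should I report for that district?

Let's follow the temperature from the vineyard to the category. First it becomes a gridded minimum and maximum, leaving behind local slopes and frost hollows. Our station checks limit systematic error, so we have a sound district description, though individual plots can differ.

Next we turn those extremes into hours. We keep the daily range but lose the true shape, typically a quick morning rise and a longer cooling, so some hours land on the wrong side of a threshold. We then weight them, deliberately dropping growth below 12 °C and above 35 °C, and sum them, dividing by 24 to get degree days. Anything outside the seasonal windows is left behind by definition.

Could the misplaced hours change our category? We would need to lose 400 growing degree days over 214 days, about 1.9 every day, or gain 200 cold degree days over 151 days, tripling the winter total. With the extremes anchored and shape errors partly cancelling, we would roughly expect errors of tens of degree days, perhaps a hundred for growth. Both margins survive that.

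Finally we average twenty years, which could hide occasional curing winters, but the small variation between years makes that unlikely here.

We should report the district as high risk, with about 1,500 growing degree days against a threshold of 1,100 and about 100 cold degree days against a limit of 300. That describes climatic suitability for Pierce's disease, with actual outbreaks also requiring the bacterium and a vector.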